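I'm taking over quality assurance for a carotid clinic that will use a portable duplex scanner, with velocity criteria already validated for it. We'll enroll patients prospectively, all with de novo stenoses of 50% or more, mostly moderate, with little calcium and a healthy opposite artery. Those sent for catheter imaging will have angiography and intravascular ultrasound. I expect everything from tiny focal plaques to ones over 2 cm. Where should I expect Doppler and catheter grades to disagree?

I'll watch the long plaques. My instinct says that more resistance means a slower jet, but longer carotid stenoses can give slightly higher velocities, so Doppler may overcall them. The association is clearer from about 7 mm, though that cutoff is tentative. I can't say that length causes it, since those plaques may just be tighter or more irregular.

The association comes from one scanner model, and results differ between labs. It can turn up on our portable unit, but I need our own evidence. Area should still be the stronger guide to velocity.

Recording total length costs little, so it goes on the form from the first day. For catheterized patients, I'll measure it in diastole in the longest angiographic view, compare it with duplex length, and take minimal area from intravascular ultrasound. With perhaps 200–300 lesions, I'll regress log peak-systolic velocity on log area and log length.

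I'll consider a supplementary correction only if the length term is clearly positive, the two length measurements agree, and held-out patients are graded better. Until then, I'll keep our criteria, confirm borderline cases with other imaging, and downgrade nobody for length.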